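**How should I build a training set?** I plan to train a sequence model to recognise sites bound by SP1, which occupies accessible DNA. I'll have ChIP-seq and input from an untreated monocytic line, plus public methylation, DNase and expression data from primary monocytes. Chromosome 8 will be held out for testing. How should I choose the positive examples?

**Accepted answer.** Whatever you choose becomes ground truth, so consider how a detection earns that status. Standing out from background, however significantly, doesn't guarantee confirmation by another assay.

If you simply take everything below 1% FDR, a quarter or more of your positives could lie in closed chromatin. These unexplained peaks are mainly distal and usually don't validate. Your model would be taught that they are binding sites, and chromosome 8 wouldn't expose the mistake, because its labels would share the flaw.

For a factor like yours, positives should be both significant and DNase-sensitive. Call peaks, remove routine artifacts, and keep those whose top 250 bp directly overlaps an open region in the monocyte map, since a close relative can serve. Check that the overlap far exceeds that of 1,000 size-matched random sets drawn from input read positions. Leave the rejected peaks out of both training classes, because some may really be bound.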